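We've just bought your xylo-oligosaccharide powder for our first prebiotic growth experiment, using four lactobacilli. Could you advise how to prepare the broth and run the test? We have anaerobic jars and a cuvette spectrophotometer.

I'd compare growth in sugar-free MRS supplemented with XOS, glucose or no sugar. Make the base from ingredients or buy it without glucose, since ordinary MRS will mask any effect. Prepare it in 90% of the final volume, add 0.5 g/L cysteine hydrochloride, adjust to pH 6.2 to 6.5 and autoclave at 121°C for 15 minutes.

Make 10% w/v stocks of XOS and glucose and sterilise them through 0.22 µm filters to avoid heat damage. Add 1 mL of stock, or sterile water, to 9 mL of base for 1% sugar.

Grow each strain overnight in MRS, wash twice in saline and inoculate to an OD600 of about 0.05. Use triplicate tubes and an uninoculated blank for each medium. Incubate at 37°C, or your strains' preferred temperature, with caps loose and an anaerobic indicator in each jar.

Measure OD600 and pH at 0, 24 and 48 hours, mixing well and diluting samples that read above about 0.6. A separate jar for each time point avoids disturbing later samples. Repeat on three separate days.

Growth and acidification clearly beyond the no-sugar control suggest XOS use. Many lactobacilli use it poorly, so negatives are plausible. Small gains can come from free sugars in the powder, so check the certificate of analysis and add a control with matching glucose and xylose levels.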